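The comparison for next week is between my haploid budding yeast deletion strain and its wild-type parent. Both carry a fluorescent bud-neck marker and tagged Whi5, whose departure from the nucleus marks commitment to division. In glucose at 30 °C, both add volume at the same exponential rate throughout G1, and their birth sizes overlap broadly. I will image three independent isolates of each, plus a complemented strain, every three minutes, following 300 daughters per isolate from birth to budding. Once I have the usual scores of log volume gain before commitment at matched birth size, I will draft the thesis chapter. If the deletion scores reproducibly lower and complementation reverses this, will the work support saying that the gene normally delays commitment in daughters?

The score measures growth, whereas the claim concerns time, so I first need to see whether one translates into the other. For a daughter growing exponentially, the log of commitment volume divided by birth volume equals the growth rate multiplied by the time elapsed. A slower-growing mutant could score lower while waiting just as long. Here, though, both strains grow at the same exponential rate throughout G1, so a lower score does mean a shorter wait.

Birth size could mislead me next. Small daughters wait longer than large ones, and a deletion that changed division asymmetry could shorten G1 simply by producing bigger newborns. Comparing at matched birth size removes that explanation, and the broad overlap means the comparison rests on ordinary cells from both strains. The bud-neck marker gives a consistent definition of birth, and scoring Whi5 exit keeps any later change in bud emergence out of the interval.

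Then there is the imaging itself. Repeated illumination can stress cells and bleach the tag, but both strains carry the same markers and receive the same schedule, and nuclear exit is a fairly abrupt redistribution that looks unlike gradual fading. Three-minute frames add only a minute or so of rounding error to each event. With 300 daughters per isolate, that averages down far below any meaningful delay, leaving agreement among isolates as the real test.

Haploid deletion strains can also acquire suppressors or change ploidy as they are propagated, so the cells imaged might differ by more than the intended gene. Three independent isolates make a shared accident unlikely, and restoring the gene would not be expected to reverse an effect caused by an unrelated mutation or a disturbed neighbouring locus.

I am confident that a reproducibly lower score, reversed by complementation, would support saying that the gene normally delays commitment in daughters of a given birth size in glucose at 30 °C. Run the comparison as designed and draft the chapter.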